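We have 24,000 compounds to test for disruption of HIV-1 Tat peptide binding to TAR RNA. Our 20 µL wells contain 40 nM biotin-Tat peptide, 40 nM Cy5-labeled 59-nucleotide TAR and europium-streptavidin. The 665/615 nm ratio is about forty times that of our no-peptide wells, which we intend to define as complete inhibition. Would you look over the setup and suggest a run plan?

You are combining streptavidin with full-length TAR, and both can generate signal that does not depend on the binding bulge. Much of that fortyfold window could survive a true inhibitor, which your no-peptide wells would never show.

Before dispensing compounds, substitute bulge-deleted Cy5-TAR and tagged arginine-substituted Tat in separate wells. Also challenge the normal pair with excess unlabeled wild-type and mutant partners. Look for near-background ratios with the labeled mutants, and competition only from wild type.

Expect to rebuild with N-terminal FLAG-Tat, a 31-nucleotide 5′-Cy5 TAR hairpin and europium anti-FLAG, since biotinylating TAR instead is unlikely to help. Apply the same controls to this fainter format.

Begin near 50 nM of each partner and 2.5 nM antibody, titrating antibody separately because an excess lowers the signal. Allow 30 minutes with compounds, then 30 with antibody. Use competitor-treated wells as your inhibited control, and aim for Z′ above 0.5 against uninhibited wells. Confirm hits by gel shift, followed by cellular tests of Tat-dependent transcription, Tat-independent transcription and viability.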